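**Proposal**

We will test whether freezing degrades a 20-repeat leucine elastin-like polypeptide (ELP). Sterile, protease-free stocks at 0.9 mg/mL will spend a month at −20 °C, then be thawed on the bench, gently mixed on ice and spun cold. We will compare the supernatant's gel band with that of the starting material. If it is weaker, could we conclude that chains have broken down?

**Review**

Microbial digestion would be the usual concern, but these stocks are sterile and protease-free.

My concern is that only one fraction represents the whole tube. Anything intact but clumped can vanish in such a cleanup. Bacteria that form thick films on roots are undercounted for this reason, since rinsing carries off their clumps. Here the spin would remove aggregated ELP, weakening the band and suggesting degradation where there was none.

Short, hydrophobic ELPs can remain aggregated well below their assembly temperature, unlike longer versions, and especially above roughly 0.4 mg/mL. Thawed stocks may already contain aggregates, and room temperature is warm enough to form more. Because results vary across labs, please check the pellet on the same gel. Thaw on ice, keep the samples cold, and bath sonicate on ice for 30 minutes before spinning.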